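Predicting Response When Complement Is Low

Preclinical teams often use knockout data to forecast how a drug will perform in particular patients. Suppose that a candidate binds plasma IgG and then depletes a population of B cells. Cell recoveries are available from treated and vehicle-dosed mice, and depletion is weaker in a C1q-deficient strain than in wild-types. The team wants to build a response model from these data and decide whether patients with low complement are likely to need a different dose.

The forecast depends on how much activity is assigned to complement. Taking that value from the raw strain difference assumes that both strains formed equivalent drug–IgG complexes. An inherited immune defect can change antibody abundance and composition, so the model could predict a large complement effect where none exists. Entering total IgG as a covariate is inadequate, since some subclasses may support the full response and others little or none.

Before fitting anything, measure the difference again with a shared IgG supply.

1. Assign both genotypes to drug or vehicle, with or without added IgG. Of these eight arms, the four receiving IgG have priority.
2. Record baseline IgG totals and subclasses.
3. Dose every supplemented arm, vehicle included, from one polyclonal batch. The regimen for protein A is 1 mg of human IgG intraperitoneally, 24 hours before cell transfer. Monoclonal replacements risk fatal challenge reactions.
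4. Transfer labelled cells from a common donor pool, ideally including identifiable non-target B cells, and administer drug or vehicle four hours later.
5. Collect cells and confirm serum IgG at 72 hours, having checked that this candidate's effect is complete by then.
6. Express depletion as 1 − (treated target recovery / mean vehicle recovery) for each genotype and IgG condition. Verify that IgG alone is inactive.

Carry the supplemented genotype gap and its confidence interval into the model. If the gap vanishes, these data give no basis for adjusting dose on complement alone, and antibody composition deserves direct measurement. If it remains, a complement term is more defensible, especially when a downstream knockout and acute depletion in normal mice agree.

Support for this design comes from small mouse experiments, so any patient forecast remains provisional. Because supplementation can obscure partial dependence, include a submaximal drug dose before setting the complement term to zero.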